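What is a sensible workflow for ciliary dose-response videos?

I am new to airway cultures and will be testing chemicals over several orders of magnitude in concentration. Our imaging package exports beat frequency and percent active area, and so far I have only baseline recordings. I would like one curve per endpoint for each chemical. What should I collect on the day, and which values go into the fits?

Best answer: Let tissue survival decide what gets fitted. An active area threshold seems sufficient, but area and frequency are extracted from one signal, and both can look respectable after most cells have died. Including those readings understates toxicity.

For each insert, sample the basolateral medium for LDH, record the video, wash, read transepithelial resistance and finish with resazurin. Preserve some inserts for histology. Express blank-subtracted resazurin as a percentage of blank-subtracted vehicle from that donor and run.

An insert comes out of both curves when its viability is low and LDH, barrier collapse or histology confirms the damage. Nobody has validated a cutoff, so try 50% against pilot sections and then hold it fixed. Read the assays together, because resistance can plunge in tissue that recovers and mild stress can raise resazurin.

Show excluded inserts with separate symbols as cytotoxic. Survivors contribute all their area values, but contribute frequency only with visible beating above the noise floor. Lastly, plot both endpoints against viability, watch any videos showing a high-dose rebound, and compare fits using 30%, 70% and no cutoff.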